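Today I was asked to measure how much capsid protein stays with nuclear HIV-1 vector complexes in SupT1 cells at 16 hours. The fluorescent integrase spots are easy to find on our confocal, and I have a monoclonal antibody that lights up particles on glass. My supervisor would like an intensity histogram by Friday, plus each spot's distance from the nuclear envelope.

Routine staining would skew my histogram low, because CPSF6 conceals nuclear capsid. Unlike HeLa, where either remedy works, SupT1 needs PF74 plus methanol. I'll add 15 µM PF74 at hour 14, fix with formaldehyde at hour 16, wash, and give 10 minutes of ice-cold methanol. Untreated and single-treatment controls will test this with our antibody. I want the shortest exposure that works, with nuclear spot counts checked against DMSO for losses. Distances must come from drug-free cells, as must any integrity or DNA exposure readout, because PF74 can move and open capsids.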